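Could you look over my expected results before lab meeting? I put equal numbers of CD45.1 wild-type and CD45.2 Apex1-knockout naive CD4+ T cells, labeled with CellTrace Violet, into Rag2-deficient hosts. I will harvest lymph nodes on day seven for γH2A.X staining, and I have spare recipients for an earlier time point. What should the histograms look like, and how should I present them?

Predict a bright wild-type peak with the knockout shifted left. In expanding T cells, γH2A.X tracks normal replication and repair signaling. Your knockouts should cut fewer abasic sites, divide less and die more, leaving them dim despite heavy damage. Plot the knockout-to-wild-type intensity ratio per host, expecting values below one. Use the spare mice on day five for annexin V and an aldehyde-reactive probe assay on sorted cells, both of which should read higher in knockouts. Results elsewhere are mixed, so check the direction yourself, including within matched CellTrace peaks.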